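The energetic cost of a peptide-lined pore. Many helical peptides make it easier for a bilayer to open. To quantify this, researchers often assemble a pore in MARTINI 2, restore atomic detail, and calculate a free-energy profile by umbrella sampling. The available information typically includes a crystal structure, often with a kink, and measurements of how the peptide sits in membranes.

The customary choice is to copy the crystal's secondary structure, but a turn loses its helical restraints and acts as a hinge. Peptides can then become trapped in U shapes that survive backmapping, raising an apparently converged profile by tens of kJ/mol.

When measurements indicate membrane-spanning helices, make the coarse-grained helix continuous. Bending remains possible in the atomistic stage. Reserve hinges for peptides shown to bend sharply within pores. Because support across laboratories is uneven, count spanning and U-shaped peptides before and after conversion, and compare both assignments where feasible.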